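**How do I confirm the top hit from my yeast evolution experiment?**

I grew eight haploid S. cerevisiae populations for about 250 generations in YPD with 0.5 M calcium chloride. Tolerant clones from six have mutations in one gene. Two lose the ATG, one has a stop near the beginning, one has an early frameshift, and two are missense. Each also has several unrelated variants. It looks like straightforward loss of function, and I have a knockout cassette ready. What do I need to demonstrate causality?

**Best answer**

Put your actual mutations into the ancestor. If you have time for just one round of strain construction, spend it on that, and treat the knockout as an extra.

Even a collection of lost starts, stops and frameshifts does not establish that removing the gene will do the same thing. A knockout can be more sensitive than wild type on the medium where the evolved alleles give resistance, which would send you away from the correct gene. It can also resemble those alleles on another salt or a pathway reporter, so those checks offer no protection.

1. Pick several alleles, including at least one ATG loss and one missense change.

2. Make each exact nucleotide change at the native locus, keeping all other coding and regulatory sequence, and verify it by sequencing. If a marker stays behind, put the identical insertion in your wild-type control.

3. Spot tenfold dilutions of the ancestor, each rebuilt strain, its evolved clone and the knockout together. Use YPD with 0.5 M calcium chloride, plus plain YPD.

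4. A rebuilt strain that grows like its evolved clone shows that the allele is sufficient. Describe it as deletion-like only if the knockout also matches on calcium. A sensitive knockout does not clear the gene.

5. Backcross the evolved clone and dissect tetrads. A 2:2 pattern of tolerance points to one locus. Sequence a pool of about twenty tolerant spore clones and another of about twenty sensitive ones. A causal or tightly linked variant should approach 100% and 0% of reads respectively, with unlinked passengers near 50%. Score the heterozygous diploid too, though a recessive allele need not be a null.

6. If the rebuilt strains are only partly tolerant, use that cross to find the other contributors.

Your knockout may well agree, as many do. The evidence for reversal rests on plate assays of a single gene, and residual protein activity is only a plausible explanation. Step 3 tells you which case you have.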